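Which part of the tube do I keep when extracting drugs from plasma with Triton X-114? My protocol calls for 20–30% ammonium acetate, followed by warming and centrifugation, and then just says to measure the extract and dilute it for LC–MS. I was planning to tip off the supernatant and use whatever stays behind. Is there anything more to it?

Keep only the viscous surfactant phase, which may be in the middle. That much salt can give you an aqueous layer above it and another below it. Tipping gets rid of the top one, but the bottom one stays, adding salt, diluting your drugs and exaggerating the extract volume. Layer order depends on the mixture, so look at a spun tube first. If you see three layers, decant, slide a microsyringe down to the very bottom, and slowly pull out the watery liquid. Measure and dilute only after it is gone.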